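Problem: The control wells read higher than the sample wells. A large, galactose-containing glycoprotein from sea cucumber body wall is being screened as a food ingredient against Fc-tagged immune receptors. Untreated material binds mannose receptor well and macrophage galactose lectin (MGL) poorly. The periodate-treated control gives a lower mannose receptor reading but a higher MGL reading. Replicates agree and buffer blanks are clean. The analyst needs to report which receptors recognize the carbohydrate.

A hurried report would call MGL binding sugar-independent or discard the wells as sticky, and either could miss real glycan recognition.

Likely cause: Periodate modifies complex glycans only in part. It destroys residues with vicinal diols but spares others, including 3-substituted galactose and GalNAc. One receptor can lose its terminal ligands while another gains access to inner ones. Galactose-rich hemocyanins are prone to this pattern, with MGL binding raised by oxidation yet unaffected by PNGase F. Improved access remains a hypothesis, so test your own material as follows.

1. Judge each receptor separately. Strong binding to exposed terminal sugars should decline. Weak binding may increase when the relevant sugar is present.

2. Repeat with native and mock-treated protein and a range of periodate concentrations. The direction may depend on dose.

3. Check selectivity. Apply other Fc-tagged receptors to the same preparation, and apply MGL to an oxidized glycoprotein that it normally ignores. Increases everywhere suggest aldehyde capture, whereas an increase limited to particular pairs argues against it.

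4. Reduce remaining aldehydes, then test the oxidized material with EDTA and, separately, free GalNAc. Binding that survives reduction and yields to both inhibitors supports lectin recognition.

5. Compare a PNGase F digest. If denaturing causes aggregation, use 130 mM glycine with 2.5 mM EDTA at pH 8.6, heat for 15 minutes at 60 °C, cool, and digest at 37 °C for 24 hours. Add calcium back before the assay. Carry an undigested portion through the same steps to control for dissociation.

6. Map the remaining sugars with several labeled lectins on coated wells. Gels and direct labeling can mislead, because oxidation may crosslink subunits and consume amines.

Reporting: Describe both preparations as partially modified. The digest retains any O-glycans and core α1-3-fucosylated N-glycans, so steady or increased binding after either treatment does not show that a receptor recognizes the polypeptide.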